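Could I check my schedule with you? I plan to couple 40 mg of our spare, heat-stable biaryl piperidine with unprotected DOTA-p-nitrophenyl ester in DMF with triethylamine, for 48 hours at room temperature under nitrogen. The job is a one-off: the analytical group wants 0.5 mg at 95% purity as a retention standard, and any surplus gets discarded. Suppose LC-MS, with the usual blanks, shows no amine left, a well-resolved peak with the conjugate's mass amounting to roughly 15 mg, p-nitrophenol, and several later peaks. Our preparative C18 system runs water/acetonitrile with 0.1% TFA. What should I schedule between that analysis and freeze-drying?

The later peaks are the first thing to consider, since they probably account for much of your missing material. Unprotected DOTA ester can exchange its activation among the carboxyl groups, so species carrying two or more piperidines are plausible, and they would be more strongly retained. Trying to recover product from them might matter in a supply campaign. Here you have roughly thirty times what was requested, and the surplus goes in the bin. Even if the LC-MS estimate is several times too high, you can afford a narrow cut. Your compound's heat stability makes a hydrolysis step conceivable, but gives you no reason to do one.

Next is whether anything needs removing before the column. DMF and triethylammonium salts will elute near the front, and p-nitrophenol is already separated from your well-resolved peak. An extraction would risk losing a polar, zwitterionic product for little benefit. Strong injection solvent can spoil the peak shape, but ordinary dilution into the acidic aqueous starting eluent handles that, especially as you need only load part of the batch.

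The free chelator could pick up iron or other metals from the equipment, giving complexes with different retention. However, you are seeing the uncomplexed conjugate's mass, acidic eluent slows the binding of many metals, and milligram loads will usually swamp the traces available. That does not justify a demetallation step. Nor should the TFA trouble you: the tertiary amide will tolerate it, and the resulting salt is suitable for marking a retention time, where exact content by weight is unimportant.

I would schedule one preparative run on your existing C18 method. Dilute and filter a portion, perhaps a third to a half, inject it, and collect the centre of the product peak. Confirm by LC-MS with UV detection that the fractions you pool meet 95%, then freeze-dry them. I am confident this will give you comfortably more than 0.5 mg within an afternoon, plus drying time.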